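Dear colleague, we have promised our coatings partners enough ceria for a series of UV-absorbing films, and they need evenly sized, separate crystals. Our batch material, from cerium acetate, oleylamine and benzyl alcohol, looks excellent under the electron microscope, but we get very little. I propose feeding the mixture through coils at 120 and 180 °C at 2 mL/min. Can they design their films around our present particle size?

Have them wait for a flow sample, and change the reactor first, because your mixture alone will plug it. Introduce 1.5 mL/min of water at a room-temperature junction and let it turn to steam in the coils. This seems to carry the organic droplets through, so fit no back-pressure regulator. Discharge into a secured, vented container behind a fume hood shield. You should obtain uniform, unagglomerated single crystals far faster, with the same general shape but roughly twice the diameter. Measure them before your partners settle their formulation.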